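A zebrafish researcher would naturally assume that whole-embryo DNA shows how well Cas9 edits an injected plasmid. Yet active guides can look inactive, probably because unedited plasmid in the cytoplasm swamps the edited copies in nuclei. Any measurement that includes untouched material understates what happens in one compartment.

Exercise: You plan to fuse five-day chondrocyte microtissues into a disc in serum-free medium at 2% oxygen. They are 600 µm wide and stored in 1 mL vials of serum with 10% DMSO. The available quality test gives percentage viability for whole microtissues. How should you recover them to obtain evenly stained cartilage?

Solution: This test also merges compartments, so local damage will look slight. The surface corresponds to the nuclei, and the interior to the cytoplasm. Killing the outer 10 µm leaves about 90% viability, yet ruins the faces that must join.

Here, better measurement alone is insufficient, because the damage needs preventing. Direct dilution into serum-free medium can kill surface cells, presumably because the osmotic pressure from protein drops suddenly. Glycosaminoglycan-poor seams then persist, and the disc stains weakly. After thawing at 37 °C, wash out the DMSO with 10 mL of warm medium containing 90% serum. Soak for five minutes in 50% serum and five in 10%, then wash into serum-free medium. Check a sample's surfaces by confocal live/dead imaging.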